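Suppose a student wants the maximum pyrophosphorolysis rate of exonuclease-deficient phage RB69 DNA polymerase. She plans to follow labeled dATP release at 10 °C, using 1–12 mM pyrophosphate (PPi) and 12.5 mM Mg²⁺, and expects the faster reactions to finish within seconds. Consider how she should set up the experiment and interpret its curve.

**1. Must she stop near 5 mM, where Mg-PPi becomes insoluble?**

Not necessarily, and doing so could leave the maximum poorly determined. A T7 polymerase variant at 4 °C yields one hyperbola through 12 mM when Mg²⁺ initiates the reaction, likely because solid forms more slowly than product. For RB69, this is an approach to try and then validate.

**2. How should she mix and sample?**

She confirms that PPi does not bind without metal and adds it to the enzyme–DNA complex. She then introduces Mg²⁺ with 20 µM unlabeled dATP and stops aliquots with 0.3 M EDTA. Only points preceding cloudiness in enzyme-free mixtures at 10 °C enter her exponential fits. A reaction too slow for this belongs below the solubility limit.

**3. Would a neat hyperbola validate the high concentrations?**

No, because dwindling free Mg²⁺ can bend the curve too. She compares 12 mM PPi at 12.5 and 22 mM Mg²⁺, matching ionic strength and timing clouding in each. Disagreement calls for a titration at constant free Mg²⁺. With agreement, she fits unadjusted rates and reports an apparent maximum.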